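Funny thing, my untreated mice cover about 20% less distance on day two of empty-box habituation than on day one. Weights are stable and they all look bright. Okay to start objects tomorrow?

Yes, go ahead. A 20% drop on day two is ordinary habituation: the box is now familiar, so they explore it less. With stable weights and bright animals, there is nothing to fix.

For tomorrow, assuming a standard recognition or location task, this is how I'd run it:

- Keep the time of day, handler, room cues and dim lighting the same, and give the mice 30 minutes to settle in the room first.

- Use two identical, washable objects that are hard to sit on, fixed down at least 5 cm from the walls so that mice can get all the way round. Have a third copy for the test, so the familiar object carries no scent marks.

- Allow 10 minutes for sampling and 5 minutes for the test, releasing each mouse facing the wall away from the objects. A delay of an hour is a forgiving first check, while 24 hours is usual for long-term memory.

- Counterbalance the side and which object is novel or moved. Clean the box and objects with 70% ethanol between trials and let them dry fully.

- Score blind from video, counting time with the nose pointing at the object within about 2 cm, but not sitting on top. Set your exclusion rule now, with 20 seconds of total sample exploration being a common minimum.

Calculate the index as novel minus familiar time, divided by their sum. Group means of around 0.2 to 0.4 are typical for untreated mice. Preference is often strongest in the first couple of minutes, so choose your main scoring window beforehand and save the data in one-minute bins.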